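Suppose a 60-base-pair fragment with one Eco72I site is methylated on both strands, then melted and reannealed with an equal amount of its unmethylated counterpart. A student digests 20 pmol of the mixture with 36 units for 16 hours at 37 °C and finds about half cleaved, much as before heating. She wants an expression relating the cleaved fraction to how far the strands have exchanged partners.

Every exchanged duplex carries a methyl on just one strand, and Eco72I only partly spares such sites. At 1.8 units per pmol for 16 hours, the probability of cleavage is about 1 for unmethylated DNA, about 0 for fully methylated DNA, and h, very roughly 0.5, for either hemimethylated form.

Weighting these probabilities by the unmethylated fraction N and hemimethylated fraction H gives C = N + hH. Exchange consumes both parents equally, so N = (1 − H)/2. Substitution gives

C = 0.5 + (h − 0.5)H.

Assuming h = 0, because the methyl adjoins the scissile bond or the enzyme excess looks modest, predicts that random reassortment (H = 0.5) lowers cleavage to a quarter. Neither reason supports that assumption. With h near 0.5, the second term vanishes, and half is cut however much exchange occurred.

Because h is only loosely known, she should digest synthetic unmethylated, top-methylated, bottom-methylated and fully methylated versions under identical conditions. She can solve for H only if the two extremes behave as expected and the average h differs clearly from 0.5.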